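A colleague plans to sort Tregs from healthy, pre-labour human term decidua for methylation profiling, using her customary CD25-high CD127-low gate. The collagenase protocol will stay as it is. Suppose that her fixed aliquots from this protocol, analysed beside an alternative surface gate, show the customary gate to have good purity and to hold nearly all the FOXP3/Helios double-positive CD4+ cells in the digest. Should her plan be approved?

Some Tregs in collagenase-digested term decidua express CD127, and a CD127-low gate loses whichever of them exceed its threshold. This causes trouble when someone imports the gate from blood and inspects only the sorted cells. Purity describes what reached the tube and cannot reveal what was left out.

Ordinarily, then, I would suggest starting with CD25-high CD26-low and testing it against CD127-low at a matched CD25 threshold, using FOXP3 and Helios as the reference. Labs do not all get the same result, which is why each should look at its own tissue.

Her aliquots would already answer that question. They account for the double-positive CD4+ cells in the entire digest, so they measure recovery as well as purity. If nearly all those cells fall inside her gate, little is being lost in her hands. The figures also apply to the very tissue and digestion she intends to use, and CD26 gating has no established superiority that would justify a switch.

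I would approve the plan with its CD127-low gate unchanged.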